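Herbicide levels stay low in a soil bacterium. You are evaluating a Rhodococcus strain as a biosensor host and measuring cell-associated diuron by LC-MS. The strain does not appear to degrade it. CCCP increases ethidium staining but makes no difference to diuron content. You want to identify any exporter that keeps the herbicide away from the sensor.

Knock down candidate exporters, including proton-driven ones, because a CCCP dose that affects ethidium may miss another substrate's efflux. Fix half of each culture for an hour in 4% paraformaldehyde, then calculate depleted over undepleted diuron accumulation within each half. An increase confined to live cells suggests export, whereas increases in both suggest leakiness. Confirm that guide-resistant active protein reverses the increase and equally expressed inactive protein does not. This approach rests on limited mycobacterial evidence, so verify that fixation abolishes your strain's ethidium response to CCCP while preserving a known wall defect's effect.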